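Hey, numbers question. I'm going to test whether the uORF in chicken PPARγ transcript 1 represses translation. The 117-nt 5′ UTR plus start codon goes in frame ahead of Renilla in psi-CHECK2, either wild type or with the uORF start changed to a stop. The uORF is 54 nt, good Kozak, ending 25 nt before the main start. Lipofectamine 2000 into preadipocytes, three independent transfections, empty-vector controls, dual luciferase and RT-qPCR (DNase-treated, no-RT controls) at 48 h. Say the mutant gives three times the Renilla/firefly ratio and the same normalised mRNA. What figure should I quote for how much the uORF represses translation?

A threefold rise means the wild type gives one third of the mutant's output, so that's about 67% repression. The main thing that could undo this is a difference in transcript abundance, since uORFs can trigger nonsense-mediated decay, and then some of the effect wouldn't be translational. Your normalised mRNA is unchanged, though, and the DNase and no-RT controls guard against plasmid DNA masking a difference. Firefly on the same plasmid handles transfection efficiency, and both constructs make the same Renilla protein.

So the figure holds. Quote roughly threefold, or about 67%, repression of translation per mRNA in this preadipocyte reporter, with the spread from your three transfections.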